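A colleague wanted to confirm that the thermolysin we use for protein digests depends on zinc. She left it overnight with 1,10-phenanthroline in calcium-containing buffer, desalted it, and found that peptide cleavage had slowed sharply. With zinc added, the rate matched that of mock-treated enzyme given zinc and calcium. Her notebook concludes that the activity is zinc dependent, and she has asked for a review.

Stripping with phenanthroline and returning zinc is the standard test, and it misleads when the chelator causes lasting inactivation. That can happen with the collagenase T peptidase domain, which calls for EDTA followed by zinc plus calcium. Reports from different labs are mixed, so always check recovery by dividing the restored rate by the fully supplemented mock rate.

Here those rates match, so the treatment was reversible. Her conclusion stands, and she can write it up after ordinary replication without changing chelators.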